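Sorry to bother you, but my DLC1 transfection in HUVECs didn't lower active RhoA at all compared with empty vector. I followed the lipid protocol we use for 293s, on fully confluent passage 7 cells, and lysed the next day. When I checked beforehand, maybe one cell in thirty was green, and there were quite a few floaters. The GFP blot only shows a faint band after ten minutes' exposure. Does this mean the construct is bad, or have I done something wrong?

Your construct may well be fine, because the likely problem is delivery. With one cell in thirty transfected, even complete RhoA inhibition in those cells would lower the total by only about 3%, which the assay can't detect. The faint blot fits that too. It's a common snag, as HUVECs are much harder to transfect than 293s.

Here is what I'd change, most important first:

1. Use a gentler, more effective delivery method, since 293 lipid conditions often kill HUVECs. I'd nucleofect about 500,000 cells with 2 µg of endotoxin-free plasmid using the HUVEC program, then plate on gelatin or fibronectin. If you only have lipid, try Lipofectamine LTX or an endothelial reagent at a few doses, leave heparin out during transfection, and change the medium after three to four hours.
2. Start with passage 2 to 5 cells at 70 to 80% confluence. Confluent HUVECs largely stop dividing, so little plasmid reaches the nucleus.
3. Harvest at about 16 to 24 hours, and lower the DNA dose if green cells round up. Strong DLC1 expression can itself detach cells, so some floaters may have been your expressers.
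4. Give the assay something to suppress, because resting RhoA activity can be low. Include thrombin at 1 U/mL for one to two minutes, then lyse quickly on ice.

To separate construct from delivery, put DLC1 and plain GFP into both 293s and HUVECs. A strong band near 150 kDa for full-length GFP-DLC1 in 293s shows that the construct expresses, and active RhoA should fall there. If only GFP works there, sequence the plasmid. If both are poor in HUVECs, it's delivery.

Aim for at least half the cells green before repeating the RhoA assay, ideally with GAP-dead DLC1 as a control. If you can't get there, use adenovirus or inducible lentivirus. Even then, the result may stay flat in HUVECs, where DLC1 can block Rho activation at the basal membrane without lowering total active RhoA. To check that pool, co-express the Rho sensor dTomato-2xrGBD and image single cells by TIRF as you add thrombin. Working DLC1 should blunt the rise in basal signal compared with both GFP and GAP-dead controls.

Meanwhile, stain with phalloidin and compare green cells with their neighbors. Loss of stress fibers would suggest active DLC1, even at your current efficiency.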